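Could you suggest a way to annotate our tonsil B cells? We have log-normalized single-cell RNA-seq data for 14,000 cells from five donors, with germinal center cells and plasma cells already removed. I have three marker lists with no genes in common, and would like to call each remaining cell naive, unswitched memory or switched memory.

Use Adjusted Neighborhood Scoring. Taking the highest `score_genes` score can give all three states one label, even with separate lists, because binned controls match abundant markers poorly and shift each list differently.

Pool the donors and sort genes by mean expression. Drop markers in the top 50. For each list, remove its genes from the ranking, then give each marker the 100 consecutive genes whose average is nearest its mean. In each cell, subtract the controls' mean from each marker and average the differences. Assign the highest-scoring state, checking that every signature averages near zero.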